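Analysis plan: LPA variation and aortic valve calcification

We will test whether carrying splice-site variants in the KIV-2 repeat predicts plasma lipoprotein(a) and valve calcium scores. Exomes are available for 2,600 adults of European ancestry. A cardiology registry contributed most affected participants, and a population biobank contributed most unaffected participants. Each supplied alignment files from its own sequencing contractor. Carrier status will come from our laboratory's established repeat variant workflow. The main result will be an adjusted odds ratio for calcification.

We will remap both cohorts from their complete read sets before assigning carrier status. Where raw reads are unavailable, entire BAMs will be grouped by read name and converted to paired FASTQ. Whole-genome alignment will use our validated aligner, version, options, and reference.

Running one workflow on the delivered files would not make the cohorts comparable. Each contractor's alignment has already decided which reads belong to KIV-2 and which to similar kringles. Realignment to one unit preserves the resulting losses and contamination. Because contractor tracks disease status, these errors could create or conceal an association.

After remapping, we will extract within strict, subtype-matched boundaries, retain multimappers, realign to one unit, and call fractions down to about 1%.

Evidence on the size of pipeline effects is limited, so we will not assume our earlier accuracy applies. A subset will be compared with repeat-specific amplicons using F1 = 2TP/(2TP + FP + FN), separately by contractor and subtype. Only then will we fit the association models.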